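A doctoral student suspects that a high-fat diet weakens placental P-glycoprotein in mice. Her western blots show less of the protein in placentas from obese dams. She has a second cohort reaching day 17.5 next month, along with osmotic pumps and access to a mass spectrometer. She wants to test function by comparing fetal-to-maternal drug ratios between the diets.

**1. Digoxin is the customary probe, but why might it miss the change?**

Being narrow and poorly membrane-permeable, it probably passes through gap junctions linking the two syncytial layers, avoiding the pump between them.

**2. What should she infuse?**

She should bring bulky, lipophilic paclitaxel to steady state. Halved activity should raise its ratio about 75%, against under 20% for digoxin. The mechanism is unproven, but knockouts can confirm sensitivity.

**3. What else must she measure?**

She needs each diet's unbound fractions from equilibrium dialysis, then multiplies each ratio by the fetal fraction over the maternal fraction.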